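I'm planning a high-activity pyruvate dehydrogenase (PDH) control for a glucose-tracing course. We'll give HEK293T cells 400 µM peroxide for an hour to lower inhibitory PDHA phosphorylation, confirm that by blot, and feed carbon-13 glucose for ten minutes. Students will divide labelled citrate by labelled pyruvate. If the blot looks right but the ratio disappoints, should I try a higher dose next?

Poor tracer uptake would be the usual suspect, but dividing by labelled pyruvate allows for that.

I'd look instead at your reliance on an upstream sign to promise output. Such a sign can improve while a later step fails. In Hydra, gadolinium multiplies the cups that cells use to swallow fluid without detectably adding filled vesicles, possibly because the cups stall. Your blot is the cup count and citrate is the cargo, so your "high" control could really be a low one.

Peroxide can reversibly oxidise three cysteines on PDH's DLAT subunit, inhibiting the complex despite dephosphorylation. Not every lab sees this, so check before raising the dose. Assay PDH in mitochondria isolated with phosphatase inhibitors and no reductant, and see whether treating cells with the antioxidant Trolox rescues any deficit. Don't substitute respiration, which glutamine can push upward. For the course, try dichloroacetate without peroxide, and accept it once the citrate ratio rises.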